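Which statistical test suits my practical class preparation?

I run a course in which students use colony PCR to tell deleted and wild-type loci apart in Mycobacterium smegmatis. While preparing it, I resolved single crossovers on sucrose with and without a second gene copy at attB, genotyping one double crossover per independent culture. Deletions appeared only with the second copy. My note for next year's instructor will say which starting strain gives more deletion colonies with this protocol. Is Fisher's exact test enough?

Yes. Make a two-by-two table with starting strain as the rows and native-locus genotype, deleted or wild type, as the columns. Run a two-sided Fisher's exact test on the raw counts, and give each deletion proportion with an exact binomial confidence interval. Taking one colony from each culture means that you have avoided counting siblings as separate events.

This pattern causes trouble when someone uses it to declare a gene essential. Mutants that are able to grow may still be lost during allelic exchange, so that claim requires removing or depleting the extra copy. Your note concerns how often the protocol delivers deletion colonies, which is exactly what you measured. Whatever the reason for the difference, the students will be following the same procedure, and no additional experiment is needed.

If the test supports the difference, recommend the merodiploid and use its deletion proportion to plan how many colonies each bench should pick. Include the medium, sucrose concentration and incubation time, and specify primers that flank the native locus so that the attB copy does not confuse the gels.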